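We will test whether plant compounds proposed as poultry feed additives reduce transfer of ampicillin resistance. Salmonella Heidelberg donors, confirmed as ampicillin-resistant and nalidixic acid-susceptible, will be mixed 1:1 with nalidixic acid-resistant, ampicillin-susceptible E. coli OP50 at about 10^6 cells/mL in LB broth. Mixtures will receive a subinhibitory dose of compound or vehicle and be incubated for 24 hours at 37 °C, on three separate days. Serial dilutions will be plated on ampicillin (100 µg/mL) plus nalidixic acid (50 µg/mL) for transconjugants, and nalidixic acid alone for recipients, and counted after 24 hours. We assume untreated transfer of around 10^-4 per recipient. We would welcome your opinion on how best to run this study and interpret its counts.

Dividing transconjugants by recipients corrects for recipient abundance, but mating also depends on donor density, which does not cancel. A compound that halved the Salmonella population could roughly halve the ratio without affecting conjugation itself. At a dose that leaves growth unchanged, however, both cultures should reach similar densities within hours. Residual differences might explain a twofold effect, but hardly a tenfold one.

Spontaneous nalidixic acid-resistant donors would also grow on the double-selection plates. At roughly 10^-8 per donor or less, they lie about four orders of magnitude below the expected signal, and matter only if transfer is almost abolished or recipients collapse.

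Mating after plating could add colonies once the compound has been diluted away, masking inhibition. Yet roughly 10^8 to 10^9 recipients per mL implies 10^4 to 10^5 transconjugants per mL, so counted samples will be diluted tenfold to a hundredfold. Nalidixic acid also rapidly inhibits transfer from susceptible donors, making this contribution small.

The study can run essentially as planned, with ampicillin-only plates added to count donors and doses confirmed to spare the growth of both strains. Plating 0.1 mL of undiluted to 10^-3 samples for transconjugants, and 10^-5 to 10^-7 dilutions for parents, should cover the range. Each parent alone, and parents mixed immediately before plating, will establish background. Results should give log transconjugants per recipient relative to same-day vehicle, alongside all three counts. A lower ratio with unchanged parent counts supports reduced spread of resistance in broth, with the 24-hour count including both transfer events and subsequent transconjugant growth.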